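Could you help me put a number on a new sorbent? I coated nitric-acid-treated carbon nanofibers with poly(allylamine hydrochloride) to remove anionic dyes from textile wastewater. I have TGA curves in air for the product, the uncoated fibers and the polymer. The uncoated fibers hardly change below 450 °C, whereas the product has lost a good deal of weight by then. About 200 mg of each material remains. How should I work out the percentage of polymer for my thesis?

Use some of that remaining powder for CHN analysis. Oxidized nanotubes seem to burn early when coated with a polyamine, and your fibers may do likewise. The TGA step would then include fiber carbon, potentially doubling or tripling the apparent loading. A blank without coating cannot reveal that.

First rinse away free polymer and residual nitrate, and dry everything well. Measure nitrogen in replicate on the sorbent, the acid-treated fibers and the hydrochloride you used, since chloride counts toward the polymer's mass. Provided the nitrogen increase is well beyond the scatter, calculate:

Polymer wt% = 100 × (N_sorbent − N_fibers)/(N_polymer − N_fibers).

Each N is a mass percentage, and fibers make up the remainder. The equation assumes that the polymer keeps its composition on binding. Yours could shed some chloride, so cross-check against polymer added minus polymer recovered in the liquids.

The evidence for early burning is limited and comes from nanotubes. You can test your fibers by seeing whether the TGA loss greatly exceeds the calculated loading plus the fibers' own small loss.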